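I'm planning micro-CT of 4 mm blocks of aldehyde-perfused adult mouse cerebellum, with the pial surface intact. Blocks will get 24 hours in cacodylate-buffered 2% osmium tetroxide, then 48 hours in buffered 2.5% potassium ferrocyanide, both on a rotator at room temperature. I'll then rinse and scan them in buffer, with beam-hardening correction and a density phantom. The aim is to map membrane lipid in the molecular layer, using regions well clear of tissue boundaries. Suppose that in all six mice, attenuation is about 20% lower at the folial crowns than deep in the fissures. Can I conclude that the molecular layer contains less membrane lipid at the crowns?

Your scan will mainly measure the osmium remaining in the tissue, so the question is whether crowns and fissures retain the same amount per unit of lipid. Beam hardening is addressed by your correction and phantom, and would ordinarily make the outside look denser anyway. Keeping clear of boundaries deals with partial-volume effects, while scanning in buffer avoids shrinkage from dehydration.

During the first bath, osmium diffuses inward and reacts with membranes. Penetration through a 4 mm block could be incomplete at 24 hours, but the exposed crowns would then be more heavily stained than the buried fissures. You see the opposite, so poor osmium penetration does not explain your result.

The second bath is more troublesome. You place the blocks for 48 hours in ferrocyanide with no osmium supply, and the osmium already deposited is not all permanently bound. Ferrocyanide changes its redox state and coordination, and can produce soluble species that move within the tissue or escape into the bath. The crowns face well-stirred solution, so they meet ferrocyanide first and lose soluble products most readily. Deep in a fissure, the pial surfaces are pressed together and exchange is much slower. An intact pia is not a dependable barrier to such small solutes. I cannot say whether this loss would reach 20%, but it has the right direction and location. Agreement among six mice does not help, because all six share the same geometry and processing.

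I would scan the same blocks after osmium alone and again after ferrocyanide, then register the images, checking that the first stain reached the fissures. I would also compare buried fissure molecular layer with fissure molecular layer lying near a cut face. A deficit that develops during ferrocyanide and also appears near cut faces indicates extraction, whereas one already present and independent of bath access supports an anatomical difference.

As the protocol stands, you cannot conclude that the crowns contain less membrane lipid, because there is a substantial risk that they have simply lost more osmium.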